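Anyone testing an antiviral coating would naturally assume that the uncoated metal does nothing. Yet stainless steel, left wet for hours, can greatly reduce the recovery of some viruses. Measured against it, an effective coating looks idle, while against inert plastic its activity shows. Any experiment can lose a finding this way when its control does part of the treatment's job.

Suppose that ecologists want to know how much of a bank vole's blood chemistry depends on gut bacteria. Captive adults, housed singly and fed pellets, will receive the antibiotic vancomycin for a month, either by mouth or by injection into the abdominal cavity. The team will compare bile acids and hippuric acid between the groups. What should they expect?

Neither group is left alone, and a comparison can reveal only what its two sides do not share. The injected voles stand where the steel stood. If their bacteria are affected too, the difference will be small, and microbes will receive too little credit.

There is good reason to suspect this. In rats, repeated abdominal injections of vancomycin lower hippuric acid and the secondary bile acids that bacteria make, much as swallowing it does. The kidneys clear most of the drug, but some may reach the intestine in bile.

Whether voles respond alike needs testing. The team should compare each route with animals given drug-free solution the same way, and measure fecal drug and bacteria in both. They should also check for kidney injury, since hippuric acid depends on the host as well.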